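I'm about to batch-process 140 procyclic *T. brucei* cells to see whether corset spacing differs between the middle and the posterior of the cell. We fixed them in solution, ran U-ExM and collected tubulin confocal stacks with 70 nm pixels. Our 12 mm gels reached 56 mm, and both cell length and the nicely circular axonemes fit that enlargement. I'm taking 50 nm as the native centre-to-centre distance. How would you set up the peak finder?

The natural first move is to multiply 50 nm by 4.7 and look closely around 235 nm. That would probably miss your peak. Corset microtubules come out near 300 nm apart, apparently sixfold expanded, even in cells that pass all your checks. Length and axoneme shape cannot tell you how a different structure has swollen.

Pick about ten level patches near the coverslip, drawn from both cell regions, and average just the corset planes. In each 2D Fourier transform, search across the microtubules from 190 to 470 nm and record the strongest band, taking period as 1/frequency. Confirm it by inverse transformation: the band should rebuild the stripes, and the remainder should mostly lose them.

Now centre the peak finder on your mean, with enough width for both regions. Expect something like 240–380 nm, but trust your measurements, because the 300 nm figure has little testing across protocols. Report period/50 nm as the apparent corset factor beside the gel factor, and avoid dividing by 4.7 to claim native spacings.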